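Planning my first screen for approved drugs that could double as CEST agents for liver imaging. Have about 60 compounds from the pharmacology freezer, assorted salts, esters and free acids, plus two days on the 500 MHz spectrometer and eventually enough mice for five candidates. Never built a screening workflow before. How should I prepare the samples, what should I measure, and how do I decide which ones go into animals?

Triage on paper first, because dose eliminates most drugs. CEST generally needs millimolar tissue concentrations, so favor soluble compounds tolerated at hundreds of mg/kg, with liver uptake and exchangeable NH or OH protons. Keep esters whose hydrolysis products qualify, since blood and liver esterases can unmask a signal within minutes. Aspirin, though silent in phantoms, can give more kidney contrast in mice than salicylate itself, possibly through better delivery.

Prepare the best 30 or so at 10 mM in PBS, allowing for salt and hydrate mass, and adjust to pH 7.3 after dissolving. Free acids usually need NaOH. Make esters fresh, and test their hydrolysis products too. Lock on a D2O capillary, and include PBS and salicylate controls.

On day one, collect Z-spectra at 37 °C from -12 to +12 ppm in 0.25 ppm steps, with 3.6 µT saturation for 3 seconds and about 8 seconds of recovery. Budget 25 minutes per sample, and detune the probe before calibrating power to limit radiation damping. On day two, test the best eight at 1 to 6 µT, pH 6.8 and 7.4, and lower concentrations, then in liver homogenate.

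Rank by signal at achievable liver concentration, preferring offsets beyond 4 to 5 ppm, clear of glycogen and amides. Score rapidly cleaved esters by their products' spectra. Recheck finalists on the animal scanner, since 11.7 T flatters fast exchange. Pilot the best one against vehicle with consistent fasting, and measure liver drug levels before committing the remaining mice. If an ester's product makes your shortlist, try both forms at equimolar doses for an hour, since either could win in liver.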